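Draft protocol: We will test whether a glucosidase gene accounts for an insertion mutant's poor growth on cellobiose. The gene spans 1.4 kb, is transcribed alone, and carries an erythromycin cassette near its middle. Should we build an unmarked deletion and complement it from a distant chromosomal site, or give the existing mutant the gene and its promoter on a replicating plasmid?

Comments: The second option introduces DNA that matches the damaged locus, and matching copies can recombine, restoring more than was supplied. In an operon, this is probably how a single-gene plasmid can revive silenced downstream genes and take credit for their work.

That error requires other genes on the same transcript, and yours has none. Whether expressed from the plasmid or from a repaired chromosome, the same single gene is restored. Use the existing mutant.

1. Clone the gene with its promoter and sequence the insert.
2. Introduce the construct and the empty vector separately.
3. Compare both with wild type on cellobiose, and credit construct-specific rescue to the glucosidase.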